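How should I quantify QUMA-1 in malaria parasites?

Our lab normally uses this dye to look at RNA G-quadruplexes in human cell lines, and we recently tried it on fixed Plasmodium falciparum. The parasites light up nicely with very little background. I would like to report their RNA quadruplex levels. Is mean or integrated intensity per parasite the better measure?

Best answer: Those pixels collect light from everything the dye binds, and in fixed falciparum that apparently includes plenty of nuclear DNA. Only part of the signal is RNase-sensitive, so either measure would exaggerate RNA, despite your experience with human lines.

The evidence is sparse, so test it yourself. Before staining, incubate stage-matched, permeabilised slides with RNases A and T1, DNase (about 0.12 U/µl) or plain buffer for one hour at 37°C. Verify DNA digestion with DAPI. Your candidate signal is the RNase-sensitive, DNase-resistant portion. Otherwise, just call it dye fluorescence.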